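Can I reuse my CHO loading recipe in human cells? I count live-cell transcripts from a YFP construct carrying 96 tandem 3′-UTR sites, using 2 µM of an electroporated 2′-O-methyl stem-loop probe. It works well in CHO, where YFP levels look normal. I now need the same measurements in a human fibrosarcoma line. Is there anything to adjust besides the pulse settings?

Yes, reselect the concentration. CHO can tolerate doses that increase target mRNA and protein in other lines, where roughly 1.6 µM may be enough. Few lines have been characterized, so test yours.

Scan 0.05-5 µM for the point where recovery of single-molecule FISH spots stops improving, typically near 0.4-0.8 µM. That validates counting only, because added transcripts would match too. Also compare RT-qPCR and YFP flow readings with a no-probe electroporation, at imaging time and 24 hours. Choose the smallest plateau dose that shifts neither.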